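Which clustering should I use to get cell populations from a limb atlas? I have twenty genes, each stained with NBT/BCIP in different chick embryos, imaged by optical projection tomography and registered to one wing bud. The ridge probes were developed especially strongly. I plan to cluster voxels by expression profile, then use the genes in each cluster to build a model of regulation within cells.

Clustering straight away is likely to invent a population beneath the ridge that expresses both epithelial and mesenchymal genes. Your model would then connect genes active in different cells. Dense stain masks the autofluorescence needed to landmark the ridge, and its mapped signal spreads into the tissue below instead of standing clear of it. No choice of clustering repairs that.

Before clustering, do the following.

1. Inspect each anatomy channel for a missing ridge.
2. Overlay a ridge-only marker and an adjoining mesenchyme-only marker, and measure their overlap depth.
3. Label the ridge and a band of that depth as unresolved, then cluster the broad domains outside it. Use domain membership, since absolute stain intensities are not comparable between embryos.
4. Check any gene pair you need from that band by double labelling, because some genes really occupy both layers.

If you can repeat the ridge probes, use peroxidase-linked antibody and fluorescent tyramide without glutaraldehyde. Limited evidence suggests less overlap, but repeat step 2, as the atlas still won't reliably distinguish contacting layers.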